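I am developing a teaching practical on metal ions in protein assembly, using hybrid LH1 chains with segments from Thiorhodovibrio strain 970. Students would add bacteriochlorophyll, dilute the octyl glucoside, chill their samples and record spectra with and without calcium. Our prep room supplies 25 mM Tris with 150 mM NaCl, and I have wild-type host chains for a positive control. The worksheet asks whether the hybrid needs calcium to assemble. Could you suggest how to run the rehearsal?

Ask the prep room for a different buffer first, or the class may learn the wrong answer. Barely stable hybrids can stop assembling without calcium once ionic strength reaches roughly 0.06 M, and yours exceeds 0.15 M. Your positive control could still work, since wild-type chains are more tolerant.

Aim near 0.02 M. Request 2.175 g Tris base and 1.105 g Tris hydrochloride in 500 mL, with no salt or titration. Check any additions with I = ½Σcz², where c is each ion's molarity and z its charge. Decline ordinary phosphate, which is also too high and precipitates calcium.

In rehearsal, take the matched chains and pigment from 0.9% through 0.75% to about 0.64% detergent, watching B820. Prepare three cuvettes containing no supplement, 5 mM CaCl₂, or 15 mM NaCl as the equivalent salt load. Compare LH1 with free pigment at 4 °C.

Little is known about how widely this salt sensitivity applies, so try a NaCl series on your hybrid. Then have the worksheet ask how much calcium changes assembly, and at what ionic strength.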